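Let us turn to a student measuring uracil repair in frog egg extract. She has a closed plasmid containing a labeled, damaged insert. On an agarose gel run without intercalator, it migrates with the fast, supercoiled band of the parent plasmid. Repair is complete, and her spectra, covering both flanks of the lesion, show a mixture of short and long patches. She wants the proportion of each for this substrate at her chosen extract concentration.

Such spectra arise because repair swaps heavy nucleotides for light ones, giving each patch length its own mass. They can mislead when a plasmid comes straight from ligation, since it is then relaxed, and egg extract makes few patches beyond two nucleotides on relaxed DNA. But remember her gel. Her molecules are already supercoiled, so that problem is absent and she needs no further treatment. She should proceed as usual, dividing each product's peak height by the total for all repair products, and report those fractions with the topology, sequence and extract concentration.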